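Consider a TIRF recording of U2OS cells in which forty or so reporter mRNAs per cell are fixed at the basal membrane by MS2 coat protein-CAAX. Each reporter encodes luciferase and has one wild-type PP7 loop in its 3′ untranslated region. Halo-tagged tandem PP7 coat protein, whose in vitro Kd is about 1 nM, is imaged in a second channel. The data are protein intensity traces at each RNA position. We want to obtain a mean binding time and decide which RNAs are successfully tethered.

Time binding with sub-second frames, and score tethering separately as at least one 8 s visit in 5 min. Both rules follow from how the traces arise.

A loop alternates between empty and occupied. With a constant departure rate, the fraction of visits outlasting t is exp(−t/τ). In these cells τ is about 3.6 s, far below what the Kd suggests.

Snapshots separated by Δ catch a fraction (τ/Δ)[1 − exp(−Δ/τ)] of visits. That is about a quarter at 15 s, and rebinding makes neighbouring detections look continuous. At Δ = τ/10 it is about 95%. Therefore label sparsely, image about every 0.3 s and fit on times with minimal bridging, allowing for truncation and the detection limit.

Bleaching adds to the loss rate: 1/τ(observed) = k(off) + k(bleach). Dissociation usually dominates. Verify this through little dependence on laser power and shorter visits on a weaker loop, with the RNA still visible.

An 8 s threshold passes exp(−8/3.6), or 11%, of visits, so it would distort dwell. However, n independent visits yield at least one pass with probability 1 − 0.89ⁿ, about 90% for twenty. Well-labelled movies at 2 s intervals thus identify tethered RNAs without requiring constant occupancy.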